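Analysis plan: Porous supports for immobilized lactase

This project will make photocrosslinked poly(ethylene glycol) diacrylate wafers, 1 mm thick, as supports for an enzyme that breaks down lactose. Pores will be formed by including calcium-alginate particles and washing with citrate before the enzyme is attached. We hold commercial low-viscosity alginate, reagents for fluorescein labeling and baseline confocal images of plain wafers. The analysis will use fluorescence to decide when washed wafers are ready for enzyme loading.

Readiness will be judged at the wafer center, because dissolving a particle does not ensure that its polymer leaves. Citrate only extracts calcium, and commercial chains, which can be about 170 kDa, may remain caught in the network.

We will therefore shorten the alginate, aiming for about 16 kDa. A covered 20 mg/mL aqueous solution will be stirred for three days at 80 °C, dialyzed against water through a 3.5 kDa membrane and freeze-dried. Untreated alginate will serve as the control, and both will be fluorescein-labeled.

Wafers will be imaged at fixed settings before and after 48 hours at 37 °C in phosphate-buffered saline with 55 mM sodium citrate. A rinsed batch passes if its central signal is comparable to plain wafers. Otherwise, we will prolong washing and check chain length by gel permeation chromatography. Softening will not count as evidence.

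This approach rests on qualitative observations in GelMA, and findings differ between laboratories, so each wafer formulation will be checked. A pass will mean that no residue was detected, although traces may remain.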